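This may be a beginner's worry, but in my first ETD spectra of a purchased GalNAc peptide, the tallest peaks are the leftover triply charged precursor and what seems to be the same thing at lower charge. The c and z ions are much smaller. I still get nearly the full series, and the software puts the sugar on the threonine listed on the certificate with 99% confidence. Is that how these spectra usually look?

Yes, that is a normal ETD spectrum. Some precursor never reacts, and some takes an electron without coming apart, or loses a proton to the reagent, giving the charge-reduced 2+ and 1+ species. These often tower over the c and z ions. A nearly complete series that agrees with the certificate is a good result, and I would keep your settings.

A few things will help as you move on to unknowns:

- Check that fragments bracket the assigned site and exclude neighbouring serines or threonines. Those containing the sugar carry an extra 203.079 Da.
- Expect gaps immediately N-terminal to proline, where the ring holds the pieces together.
- Allow for z ions one hydrogen heavier and c ions one lighter, since hydrogen transfer is common.
- Favour precursors of charge 3+ or higher and below roughly m/z 850, which usually fragment best.
- If a later peptide gives poor coverage, use calibrated, charge-dependent reaction times and try EThcD at about 20 to 30% supplemental energy, if available. Simply lengthening the reaction can neutralise the fragments you want.

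Save this spectrum and run the same peptide at the start of each batch as your ETD performance check.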